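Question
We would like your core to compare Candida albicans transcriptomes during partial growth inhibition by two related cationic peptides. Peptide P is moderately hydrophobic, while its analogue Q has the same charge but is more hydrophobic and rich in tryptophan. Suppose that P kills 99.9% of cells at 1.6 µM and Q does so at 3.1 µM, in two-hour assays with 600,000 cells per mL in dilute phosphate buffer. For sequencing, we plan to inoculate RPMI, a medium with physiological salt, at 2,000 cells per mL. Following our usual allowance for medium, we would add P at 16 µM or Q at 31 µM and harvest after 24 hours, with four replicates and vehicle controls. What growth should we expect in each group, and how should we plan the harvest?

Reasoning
The tenfold allowance assumes that moving into RPMI weakens both peptides equally. Salt screens the electrostatic attraction that brings cationic peptides to the fungal surface, so some loss is expected. Equal charge does not imply equal loss, however. P probably depends heavily on that attraction, whereas the hydrophobicity and tryptophan of Q offer membrane binding that salt disturbs much less. This rests on the general behaviour of such peptides, and it means that their ranking in buffer could reverse.

The inoculum changes too. With 300 times fewer cells and ten times more peptide, each cell faces 3,000 times the previous supply. If Q looked weaker partly because cells soaked it up, that handicap largely disappears. P gains the same excess, but abundance helps little if salt prevents binding. Q could therefore be far above its lethal concentration while P is below its inhibitory one.

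Could Q be lost by other routes? Serum binding can be dismissed because no serum is specified. Adsorption to plastic and aggregation remain possible, but would have to remove most of a 31 µM dose. Could survivors restore the culture overnight? A 99.9% kill leaves only two cells per mL, so even twelve subsequent doublings would give about 8,000 per mL. That would supply little RNA, and it would describe recovery from killing.

A fixed harvest also threatens the comparison at the other extreme. By 24 hours the controls may be slowing and strongly filamentous, while a briefly delayed P culture may have caught up.

The best prediction is dense growth with vehicle, growth close to vehicle with P, and little or nothing to harvest with Q. Confidence is moderate for that ordering and low for the exact amounts. Before committing the four replicates, run a twofold dilution series of each peptide, spanning about 0.5 to 128 µM, in the intended RPMI, inoculum and vessels, following biomass over time. Then use each peptide at its own roughly half-inhibitory dose, and harvest all groups at matched biomass during active growth.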